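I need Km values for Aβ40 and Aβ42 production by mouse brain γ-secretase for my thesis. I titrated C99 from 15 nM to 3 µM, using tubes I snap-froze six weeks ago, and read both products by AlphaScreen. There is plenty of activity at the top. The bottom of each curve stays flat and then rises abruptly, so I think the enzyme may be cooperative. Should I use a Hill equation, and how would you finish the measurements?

Hold off on the Hill fit until that shape recurs with C99 used straight after purification. Frozen substrate, especially beyond a week, can produce lags and steps at low concentrations while retaining high activity at saturation. The likely explanation is that the two beads bind different molecules in an Aβ aggregate, distorting the signal most where there is little product. A good synthetic standard curve cannot exclude this. Only one laboratory's qualitative experience supports the storage effect, so the plan includes a check on your own samples.

1. Book a C99 purification for every run, and leave the frozen tubes out of the kinetics. This is the essential change.
2. As the purification proceeds, solubilize the brain membranes in newly prepared 1% CHAPSO, dilute them, and hold them at 37°C for two to three hours.
3. Start reactions in 0.25% CHAPSO as soon as the C99 is eluted, neutralized and quantified.
4. Set the endpoint from a time course. Expect initial delays of about 10 minutes for Aβ40 and 30 for Aβ42. Read without waiting, since aggregation grows with time.
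5. Bring C99 below 5 nM for detection and put the same amount in the standards, because it competes for the N-terminal antibody. Where that takes Aβ beneath the linear range, about 0.25–20 nM, use a smaller dilution with standards to match.
6. Read several low-substrate reactions as twofold dilution series. Multiply each calculated concentration by its dilution factor, and accept only a range where the answers agree within replicate error. If there is none, begin again with new C99, since more replicates will not remove bias.
7. Fit the accepted rates to v = Vmax[S]/(Km + [S]).

Give each product its own apparent Km in the thesis, because the Aβ40 share of cleavage declines as substrate increases.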